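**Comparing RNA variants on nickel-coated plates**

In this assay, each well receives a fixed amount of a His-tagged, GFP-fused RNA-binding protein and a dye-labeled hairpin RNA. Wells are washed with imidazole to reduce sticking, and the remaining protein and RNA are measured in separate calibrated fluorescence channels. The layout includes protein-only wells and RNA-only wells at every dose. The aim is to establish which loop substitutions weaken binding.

1. Compare GFP with the protein-only wells across independent plates. Bound RNA might help protein resist imidazole, in which case RNA/GFP would understate defects. How often this happens is unknown.
2. Subtract the matching RNA-only value, because some RNA sticks without protein.
3. Divide corrected variant by corrected wild type at equal RNA dose and protein input, since binding cannot alter the input. Treat the result as semiquantitative.
4. Report GFP separately, because increased retention can itself indicate binding. Normalize to it only if step 1 shows random scatter alone.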